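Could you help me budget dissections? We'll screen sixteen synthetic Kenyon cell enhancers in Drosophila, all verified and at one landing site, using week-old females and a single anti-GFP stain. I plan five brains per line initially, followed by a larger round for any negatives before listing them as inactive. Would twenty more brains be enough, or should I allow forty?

Neither number would settle it. You are repeating a measurement that presumes its subject is present, and repetition cannot test that presumption. A line whose target cells are gone, or have become something else, may be blank in every animal.

Forty dark brains could therefore earn a functional enhancer an inactive label while hiding a Kenyon cell defect. How often this happens is unknown, but verified inserts, one landing site and positive sister lines don't rule it out.

Budget instead for about ten age-matched brains per negative line, plus a positive line, co-stained with mouse anti-Dachshund and rabbit anti-GFP. Image right through the Kenyon cell clusters. Normal Dachshund without GFP supports no detectable activity at that age. Leave a spare session for restaining any brains with no Dachshund anywhere. If it stains elsewhere but the clusters lack both signals, list the line as inconclusive.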